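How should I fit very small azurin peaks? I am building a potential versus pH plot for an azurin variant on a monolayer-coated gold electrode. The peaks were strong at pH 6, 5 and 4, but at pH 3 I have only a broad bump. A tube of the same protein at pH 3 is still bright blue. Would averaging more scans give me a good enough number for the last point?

Leave that bump unfitted, because the remnant of a collapsed wave need not represent native protein. Your blue tube speaks only for dissolved azurin. An adsorbed protein can stop working permanently at a pH that is harmless in solution, apparently by deforming where it sits. Averaging cannot correct that.

Put the electrode back in pH 6 buffer, but be prepared for the signal to stay lost. If it does, discard the film.

Next, secure the data you most need at pH 6 and find out how far this protein can go on this monolayer. Try pH 4.0, 3.7, 3.4 and so on, using a new film every time and always beginning and ending at 6. Divide the closing peak area by the opening one, both after baseline subtraction. Compare that fraction with one from a film given the same buffer changes using only pH 6. Plot only points with a clear wave and recovery comparable to that control. If you change the monolayer, establish the range again.

For a diagnosis, take proper visible and circular dichroism spectra in solution at pH 3. Rerun the voltammetry with a dialysis membrane holding the protein in, and see whether added salt restores the signal, as it might for a reversible electrostatic effect. Normal spectra and a stubborn loss point to the interface. Surface infrared will show whether protein remains and whether its amide I band has moved. Since orientation can move it too, judge it together with electroactivity. The structural explanation is likely rather than established, and some proteins have no such trouble.

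If you need evidence of function at pH 3, try premixing azurin one to one with a redox partner that works on that surface. Confine both under the membrane and sweep at a few mV/s to allow time for mediation. Run each protein alone, a non-partner and a redox-inactive variant as checks. Kinetics sets the position of any mediated peak, so it cannot supply your missing midpoint.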